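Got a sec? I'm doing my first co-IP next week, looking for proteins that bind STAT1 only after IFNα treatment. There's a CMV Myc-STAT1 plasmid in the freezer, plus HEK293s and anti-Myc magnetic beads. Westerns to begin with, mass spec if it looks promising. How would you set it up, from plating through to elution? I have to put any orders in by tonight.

Tonight, order whatever you lack of human IFNα, protease and phosphatase inhibitors, transfection reagent, and Myc, pY701 and STAT2 antibodies. STAT2 is your positive control.

Plate 3 million cells per 10 cm dish for Myc-STAT1 and empty vector, each with and without IFN. Transfect the next day with only 1 to 2 µg plasmid plus filler DNA, because excess STAT1 can sometimes be phosphorylated without IFN, making IFN-dependent partners look constitutive. Check untreated inputs for pY701. If it's strong, try less plasmid or pull down endogenous STAT1 from untransfected cells.

After 24 to 48 hours, give 1,000 U/ml IFNα for 30 minutes. Lyse cold in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with inhibitors. Spin, save 5% as input and rotate with 25 µl beads for two hours at 4°C.

Wash four times and heat in sample buffer to elute. For mass spec, finish with detergent-free washes and digest on-bead.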